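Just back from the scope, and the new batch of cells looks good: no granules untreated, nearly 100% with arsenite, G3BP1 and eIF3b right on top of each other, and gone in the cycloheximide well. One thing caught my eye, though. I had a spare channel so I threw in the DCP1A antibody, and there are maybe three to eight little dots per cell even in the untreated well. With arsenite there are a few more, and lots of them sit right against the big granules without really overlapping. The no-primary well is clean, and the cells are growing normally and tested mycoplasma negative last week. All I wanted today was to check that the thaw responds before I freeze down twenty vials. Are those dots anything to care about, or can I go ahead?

Go ahead and freeze them. Those dots are almost certainly P-bodies, which DCP1A marks and which healthy, unstressed cells normally contain. Three to eight per cell is typical. Arsenite commonly increases their number, and they often dock against stress granules while staying distinct, just as you saw.

Your controls also show that the thaw responds properly, with no stress granules at baseline, strong induction, matching G3BP1 and eIF3b, and sensitivity to cycloheximide. With normal growth and a recent negative mycoplasma test, you don't need any further checks.

Freeze them while they're still growing actively, at about 70 to 80% confluence, and keep one vial's worth in culture until a test thaw has recovered. Save today's images with the passage number, as they'll make a handy reference for later thaws.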